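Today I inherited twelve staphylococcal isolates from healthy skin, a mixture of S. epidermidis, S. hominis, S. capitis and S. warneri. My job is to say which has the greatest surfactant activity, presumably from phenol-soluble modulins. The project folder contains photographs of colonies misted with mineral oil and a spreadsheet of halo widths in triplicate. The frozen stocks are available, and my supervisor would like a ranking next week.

Simply sorting the spreadsheet could put the wrong isolate first. These species may make different modulins, and halos reward those that travel well. An isolate whose peptides stay put could have a modest halo and the most active colony extract. More replicates would only repeat that bias. Poor solubility is the likely explanation, though it is unproven, and I cannot say how often the order changes. I therefore need to test all twelve with a second assay that involves no travel across agar.

First, I will spot 5 µL of each culture on two sets of 1.5% tryptic soy agar plates, using three independent cultures per isolate. Both sets get 20 hours at 37°C.

Next, I will mist one set with oil, photograph it at once, and measure from colony edge to halo edge.

Then I will scrape each unsprayed colony into 500 µL of sterile water and vortex for 10 seconds. I will pipette 20 µL onto flat Parafilm, photograph it at one minute, and measure the diameter. Wider means more active. Water and 1% SDS will be my controls.

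A few extras seem sensible, although they are not validated. I will match optical densities if colony sizes vary, include a nonproducer extract to catch effects of cells or medium, and express diameters as (sample − water) / (SDS − water). If the best extracts plateau, I will compare twofold dilutions.

Finally, I will rank each assay separately, allow ties within replicate error, and plot spreading against halo width. If they agree, I can hand over one order. Otherwise, I will retest the discordant isolates and give both values unaveraged, with drops representing recoverable activity and halos representing reach. Only an isolate negative in both counts as inactive. My report should also say that neither assay gives peptide concentration and that water may leave very hydrophobic peptides behind.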